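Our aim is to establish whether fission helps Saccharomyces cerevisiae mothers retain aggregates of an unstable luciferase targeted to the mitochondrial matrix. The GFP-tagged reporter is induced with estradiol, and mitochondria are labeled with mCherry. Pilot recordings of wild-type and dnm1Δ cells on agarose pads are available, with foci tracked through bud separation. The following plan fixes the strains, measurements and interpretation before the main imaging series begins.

**Comparisons.** The primary contrast will be dnm1Δ fzo1Δ against wild type, because both have tubular mitochondria. The pilot mutant will only control for morphology. Its nets concentrate aggregates and can conceal or invert a retention defect, and this uneven loading defeats correction by mitochondrial volume. A secondary contrast will use dnm1Δ mgm1Δ, believed to lack matrix continuity, to investigate residual clustering.

**Validation.** We will delete DNM1 first to preserve mitochondrial DNA and introduce the reporter last. Imaging every ten seconds must confirm tubules without fission.

**Measurements.** After a 90-minute induction, we will follow 150–300 cells per genotype for at least 90 minutes. We will record aggregate counts, mean distance to their centroid, residence in nets or tubules, and whether each bud receives any. Comparisons will also be stratified by initial count.

**Interpretation.** Support for remodeling requires both delayed clustering and more frequent inheritance in the double mutants. Neither separates fission from fusion, and Mgm1 loss also alters cristae. Prior evidence is limited to one reporter and background, so no effect size is assumed.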